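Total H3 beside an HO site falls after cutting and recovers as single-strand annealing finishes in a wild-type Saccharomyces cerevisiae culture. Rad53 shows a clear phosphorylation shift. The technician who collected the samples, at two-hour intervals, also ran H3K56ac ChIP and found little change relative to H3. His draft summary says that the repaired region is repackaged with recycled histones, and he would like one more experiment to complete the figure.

**Question 1. Do these data establish that the histones are recycled?**

No. The recovery of H3 shows that nucleosomes returned, but new histones could give the same level acetylation trace. Their K56 acetyl groups appear to be removed by sirtuins so soon after deposition that ChIP can miss them altogether. The Rad53 shift does not rescue his argument, because an active checkpoint is no guarantee that the mark survives at a single repairable break.

**Question 2. What should the extra experiment be?**

He should repeat the time course with deacetylation blocked.

- Split the culture, and keep one half in the sirtuin inhibitor nicotinamide, at 25 mM, from before reassembly until the last harvest.
- Track cutting and product formation in each half. Take an uncut sample, then shorten the intervals around the first appearance of product, since even the protected signal is short-lived.
- Divide each lysate between H3K56ac and H3 antibodies, and quantify a region roughly 0.6 kb from the HO site alongside an unbroken region.
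- Compute R = (H3K56ac IP/input)/(H3 IP/input) relative to the uncut sample. Graph the regions separately to expose any global drug effect.
- Repeat the Rad53 blot on both halves to detect any change in checkpoint signaling.

**Question 3. Which outcome would change his summary, and what if nothing rises?**

A temporary peak near the break with nicotinamide, unmatched in untreated cells or at the unbroken region, would indicate that new histones arrive and are promptly deacetylated. It would not identify the sirtuin or measure its speed.

If nothing rises, he should immunoblot bulk H3K56ac to confirm inhibition and test the antibody on an rtt109 deletion. Existing acetylation in a transcribed region could also conceal a small peak. Support for the expected pattern is limited to one break system and strain background, so he must establish its size and timing in his own cells.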